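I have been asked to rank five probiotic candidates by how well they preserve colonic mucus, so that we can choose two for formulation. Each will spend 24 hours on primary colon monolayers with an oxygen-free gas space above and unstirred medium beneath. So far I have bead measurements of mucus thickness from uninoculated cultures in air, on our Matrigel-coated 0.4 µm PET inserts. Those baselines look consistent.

A quick ranking could blame strains for damage arising from the support, which can fail during anaerobic coculture despite good aerobic baselines. I need 8 µm PET with a collagen film, since wide pores alone won't give confluence.

I'll activate it with plasma, 5% aminopropyltriethoxysilane, then 1% glutaraldehyde. Each 12 mm circle gets 200 µL of neutralized collagen I at 1 mg/mL, gelled and dried at 40 °C for five hours or more. Rinsing, mounting, disinfection, and 1% Matrigel follow. This is lightly validated, so I'll confirm that colonized sheets stay whole before ranking anything.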